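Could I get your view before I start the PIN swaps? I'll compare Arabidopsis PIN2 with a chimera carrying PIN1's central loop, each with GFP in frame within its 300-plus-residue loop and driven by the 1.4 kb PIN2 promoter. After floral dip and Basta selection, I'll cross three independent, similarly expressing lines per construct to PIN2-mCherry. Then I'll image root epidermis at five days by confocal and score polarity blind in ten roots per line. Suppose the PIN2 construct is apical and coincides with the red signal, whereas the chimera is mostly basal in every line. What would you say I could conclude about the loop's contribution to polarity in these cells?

I start with what the green signal reports, which is where each tagged protein accumulates. Adjacent apical and basal membranes are too close to resolve easily, so I would assign polarity using cell corners and the ends of expressing files, with PIN2-mCherry as the internal reference. If the loop made no difference, both constructs should follow the red signal, and bleed-through would only make them look more alike.

Could GFP in the loop distort PIN2? It would have to alter targeting to matter here, yet the tagged control is apical, just where native epidermal PIN2 belongs. That dismisses the worry for this readout. Tag position can influence PIN polarity, so I would keep the insertion sites equivalent, but the tag alone evidently does not send PIN2 basally. Expression level or genomic position is also an unlikely explanation, given three similarly expressing lines per construct.

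I would conclude that the central loop carries polarity information, and that substituting PIN1's loop is sufficient to redirect this tagged PIN2 mostly to the basal membrane in root epidermis. That leaves open whether the swap adds a basal signal or removes an apical one, and whether other regions also contribute.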